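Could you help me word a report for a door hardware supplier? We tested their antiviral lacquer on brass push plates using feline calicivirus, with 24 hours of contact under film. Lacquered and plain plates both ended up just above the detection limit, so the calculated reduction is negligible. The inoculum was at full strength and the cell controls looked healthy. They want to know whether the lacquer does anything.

Your reference plates are brass, a copper alloy that can inactivate virus itself, so even a good lacquer could score zero against them. Before reporting, rerun with three sterile plastic dishes, matching inoculum, film, contact time and recovery. Using mean log₁₀ titres, time zero minus plastic gives natural decay, and plastic minus brass gives the metal's contribution. If that contribution is large, try 75 µL drops left uncovered in the safety cabinet until dry. Brass may stay active even then, so credit the lacquer only where plain brass tracks plastic. Otherwise, test lacquered plastic.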